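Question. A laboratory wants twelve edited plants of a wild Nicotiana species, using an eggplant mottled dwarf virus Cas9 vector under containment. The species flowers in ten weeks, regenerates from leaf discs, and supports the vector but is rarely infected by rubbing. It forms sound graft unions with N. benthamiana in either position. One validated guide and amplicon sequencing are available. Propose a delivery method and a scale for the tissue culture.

Model answer. Graft incompatibility is the obvious concern, but these partners unite well either way round.

The harder matter is that two choices invite an answer by inference: placing the recipient according to sap flow, and counting future plants from a tissue average. Transport alone need not predict how thoroughly a replicating agent occupies a tissue. Likewise, an average need not survive a step in which only some cells grow.

Here, source-sink reasoning would put the wild species on top, and its leaf indel frequency would set the number of shoots. Both choices serve cultivated tobacco badly. It gets about threefold more editing as the rootstock, probably through wider infection, and its edited fraction of regenerants is only about half the leaf frequency, apparently because uninfected cells regenerate better. The evidence is limited, but a relative might also be under-edited and yield too few plants.

Therefore make replicate grafts in both orientations, including wild rootstocks that retain several leaves and buds. Heal for seven days before inoculating the N. benthamiana partner. Sequence young, symptomatic leaves of the wild species, and culture discs from whichever arrangement edits better. Provisionally halve the leaf value: 50% indels suggests 25% edited plants, or 48 regenerants for twelve. Start with about 65, and revise that number after genotyping the first shoots.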